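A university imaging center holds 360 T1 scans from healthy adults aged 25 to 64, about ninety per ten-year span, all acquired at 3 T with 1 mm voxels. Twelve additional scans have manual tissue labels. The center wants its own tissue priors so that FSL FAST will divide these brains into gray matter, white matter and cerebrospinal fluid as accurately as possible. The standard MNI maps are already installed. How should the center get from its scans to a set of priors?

A voxel's intensity reflects its tissue mixture plus noise. FAST alternates between estimating tissue intensity distributions and assigning voxels, so its starting point can affect where it finishes.

Write person i's aligned tissue map schematically as Sᵢ = Tᵢ + b + eᵢ, where Tᵢ is the truth, b is the procedure's shared error, and eᵢ is individual error. Averaging gives:

mean(S) = mean(T) + b + mean(e).

Independent errors shrink as 1/√N for N scans, but b remains. A large average therefore looks clean even when biased. MNI priors contribute to b, even through initialization alone, seemingly favoring white matter over gray. Sorting by age cannot remove an error that everyone shares.

The central requirement follows: the first segmentation must use no priors. Run it on each bias-corrected, extracted brain in native space and keep the partial volume maps. Other contributions to b, such as lesions read as gray matter, still require inspection.

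Next, mean(T) should resemble the person being segmented. Anatomy changes with age, so form four ten-year bands.

Averaging also requires anatomical correspondence. Within each band, equalize gray matter intensity, align rigidly to MNI to conserve size, and average. Iterate nonlinear registration and averaging from coarse to fine until the root mean square difference between consecutive templates stabilizes. Carry the partial volume maps through the final transforms and compute one mean per tissue.

Finally, this spatial information must reach the final decision, since initialization alone may waste the age match. Register the priors to each participant and resegment with `-A` for the maps, `-a` for the transform and `-P` to keep them active.

This argument cannot give the size of the gain. Using the twelve held-out scans, calculate signed volume differences and Dice = 2|A∩B|/(|A|+|B|) for automatic mask A and manual mask B, tissue by tissue, including prior-free and MNI-seeded runs. An advantage over prior-free results is expected for gray matter but unestablished for white, and direct evidence at older ages is sparse.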